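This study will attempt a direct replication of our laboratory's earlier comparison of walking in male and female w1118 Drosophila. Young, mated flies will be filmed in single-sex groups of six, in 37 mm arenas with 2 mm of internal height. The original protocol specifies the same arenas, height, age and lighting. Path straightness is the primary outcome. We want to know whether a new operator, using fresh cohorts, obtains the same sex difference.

**Design rationale.** Lid height becomes a problem when a sex difference measured under a low ceiling is taken to hold with more headroom. Compared with 3 mm, a 2 mm ceiling shifts locomotion more in females than in males, and a new comparison of the sexes would therefore use 3 mm.

Our target, however, is the result of a protocol run at 2 mm. Whatever that ceiling does to walking belongs equally to the original and the repeat, so it cannot create a mismatch between them. Raising it would itself shift behaviour and make any disagreement hard to interpret.

**Procedure.** We will verify the internal height, calibrate the image scale, and retain the original tracking settings, track corrections and definition of straightness. Recordings of males and females will be interleaved within each session.

**Analysis.** We will calculate the female-minus-male difference and its 95% confidence interval by the original method, then estimate how far it departs from the earlier difference. The report will state the chamber height. All recordings will proceed at 2 mm.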